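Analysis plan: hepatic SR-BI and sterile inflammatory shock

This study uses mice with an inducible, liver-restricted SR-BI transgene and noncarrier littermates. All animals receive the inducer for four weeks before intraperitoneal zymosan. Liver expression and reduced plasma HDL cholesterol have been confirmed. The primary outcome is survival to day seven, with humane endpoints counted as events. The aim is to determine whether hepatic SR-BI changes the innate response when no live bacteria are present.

A genotype difference alone will not be interpreted as immune. Hepatic overexpression can largely deplete adrenal cholesterol and limit corticosterone production without appreciable adrenal expression. Support is limited and comes from surgical sepsis, so this model requires its own verification.

Adrenal reserve will be reported as the Oil Red O-positive percentage of cortex at baseline and 24 hours. Post-challenge corticosterone will be compared between genotypes.

Carriers and noncarriers will each be randomized to vehicle or replacement. Subject to a pilot, replacement will comprise 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, injected subcutaneously at challenge in 20 mL/kg saline with 3% dimethyl sulfoxide, then at half dose daily for four days.

The primary contrasts will be log-rank comparisons of replacement with vehicle within each genotype. Convergence of the treated groups will not count as rescue, since steroids may harm noncarriers. Because steroids also suppress inflammation, an adrenal contribution will be inferred only when carriers benefit and show both lipid and hormone deficits. Absence of benefit will direct attention to other mechanisms.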